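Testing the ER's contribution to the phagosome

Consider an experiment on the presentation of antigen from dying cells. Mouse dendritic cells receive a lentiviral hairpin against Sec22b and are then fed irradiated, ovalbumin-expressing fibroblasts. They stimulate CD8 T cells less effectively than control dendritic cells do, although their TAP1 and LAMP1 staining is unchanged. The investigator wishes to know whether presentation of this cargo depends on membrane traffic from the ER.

Co-stain Sec22b with insulin-regulated aminopeptidase (IRAP) and syntaxin 6 before assigning the defect to ER traffic. Collect unsaturated confocal stacks at identical settings, and plot each marker's mean intensity against Sec22b, cell by cell. If both decline with Sec22b, storage endosomes are being depleted. They can almost vanish despite normal TAP1 and LAMP1, and IRAP deficiency alone speeds phagosome maturation and impairs cross-presentation, so the ER's role could be overstated. If both remain normal, this explanation is unlikely. Evidence for the depletion rests on one hairpin, so verify it with shRNA-resistant Sec22b.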